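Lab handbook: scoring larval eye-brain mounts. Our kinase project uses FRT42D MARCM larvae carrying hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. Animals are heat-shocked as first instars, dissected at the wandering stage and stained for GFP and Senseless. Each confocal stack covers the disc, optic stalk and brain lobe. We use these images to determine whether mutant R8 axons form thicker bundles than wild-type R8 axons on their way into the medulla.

1. Start with unshocked animals carrying every transgene. Bolwig's nerve, the larva's optic nerve, should fluoresce regardless of Tub-Gal80, giving one bundle through the stalk. This expectation rests on little evidence, so recheck it whenever stocks or stages change.
2. Identify and exclude this nerve before measuring widths, because it mimics a thickened R8 bundle. It starts near the mouth hooks, has no cell bodies in the disc and terminates in the larval optic neuropil.
3. Investigate mounts lacking it, since they may be damaged, imaged too shallowly or missing the driver or reporter.
4. Measure only axons leading back to green disc cells with Senseless-positive nuclei. Depth and GFP alone establish neither clonal origin nor R8 identity. Sparse clones make tracing practical.
5. Record zero axons when only the nerve is labeled, and keep the batch. Missing Gal80 would light up the whole photoreceptor field.
6. Apply the same rules to wild-type clones, so that differences in width cannot come from differences in scoring.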